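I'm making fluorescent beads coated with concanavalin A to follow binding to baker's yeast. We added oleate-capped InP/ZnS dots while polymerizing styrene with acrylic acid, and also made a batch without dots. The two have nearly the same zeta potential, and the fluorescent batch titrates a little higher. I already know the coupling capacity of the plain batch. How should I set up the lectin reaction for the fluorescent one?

Your fluorescent batch needs its own capacity measurement. Even when added during polymerization, oleate-capped dots can end up at the surface, probably tying up carboxyls. Their ligands seem to inflate titration, and zeta potential can stay put despite the loss. Pencil in two-thirds of the plain capacity, though that guess rests on little evidence and may not suit InP.

Test both batches in replicate, including tubes without EDC. Give 5 mg of beads an hour in excess EDC/sulfo-NHS in pH 5 MES, followed by a night in pH 8 phosphate with N-APPA, a disulfide reporter. Raise its dose until the result levels off. Wash thoroughly and cleave for 45 minutes in 4 mM TCEP. Pellet, wash twice and combine those supernatants, leaving the light-scattering beads behind.

Their blank-corrected absorbance A at 343 nm gives nmol/mg as 10⁶AV/(8,000lm), for V mL of liquid, an l cm path and m mg of beads. Less lectin than that will fit, so finish by trying several lectin inputs.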